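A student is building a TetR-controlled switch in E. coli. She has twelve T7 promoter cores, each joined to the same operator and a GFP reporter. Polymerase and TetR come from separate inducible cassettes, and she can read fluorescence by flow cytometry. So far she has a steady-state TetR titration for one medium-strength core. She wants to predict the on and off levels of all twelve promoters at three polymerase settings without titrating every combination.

**Question 1. Can she reuse the bottom of her curve as the off level for every design?**

No. Repressed T7 promoters retain a leak that more TetR will not remove. It is proportional to the drive x = T/K_A, where T is polymerase level and K_A is the core's activation constant. Tenfold more drive gives roughly tenfold more leak above background, so a constant floor would flatter her strongest designs. She should fit:

G = β + αx^m / [1 + x^m + (R/K_R)^n] + δx

Here G is output and R is repressor level. Maximum α, background β and exponent m are shared across cores, while K_R, n and δ belong to the repressor and operator arrangement. The empirical term δx sits outside the fraction because leak keeps growing after activation saturates.

**Question 2. How does she obtain the parameters?**

1. Calibrate T and R by expressing a reporter from each inducible cassette.
2. Measure all twelve promoters without polymerase. Operator junctions can create host promoters, so redesign active constructs or add their activity to β.
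3. Titrate polymerase on one core without TetR to fit α, β, K_A and m. Leave m free, expecting about 1.3.
4. At fixed, fairly strong drive, titrate TetR to a clear plateau. The transition gives K_R and n, and δ = (floor − β)/x. Confirm that TetR is still rising there, since inducer saturation can mimic a floor.
5. Obtain each remaining K_A from unrepressed output at subsaturating polymerase.

**Question 3. How does she know the predictions transfer?**

She should measure a very different core and a second polymerase level at saturating TetR. Floor minus β, plotted against x, should follow one line through the origin. The polymerase check matters because that transfer has less evidence behind it. She should compare predictions on a log scale, where floor errors stay visible, and refit K_R, n and δ if she changes operator number, position or polymerase type.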